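How much novelty is just ordinary material misread? I've been reading that viral RNA from artificial mosquito bloodmeals can carry rare G-to-U changes, probably from oxidation. They pass quality filters and get counted as variants, so the population looks more diverse than it is.

Searches for new Alu repeats in human genomes stumble similarly. Reads from related 7SL genes match Alu, mimicking insertions. Both methods take a mismatch for a discovery when something mundane also makes mismatches.

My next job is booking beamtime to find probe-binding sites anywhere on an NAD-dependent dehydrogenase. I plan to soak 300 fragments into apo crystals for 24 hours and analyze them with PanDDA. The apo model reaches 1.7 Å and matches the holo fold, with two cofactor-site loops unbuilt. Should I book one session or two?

PanDDA also hunts mismatches, against the average crystal's density, so anything that varies unprompted can pass for a finding. Those unbuilt loops, probably mobile, are my damaged bases and 7SL reads. I could spend both sessions collecting false events that bury real binders.

The sequencers can filter afterwards, but I can remove the source. Sharp diffraction and a matching fold don't make apo crystals fit for screening, and I don't need the NAD pocket. I'll co-crystallize with 5 mM NAD to order the loops and book two sessions. The first covers about 40 solvent-only crystals and a few fragment soaks. The library follows only if events don't recur on those loops.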